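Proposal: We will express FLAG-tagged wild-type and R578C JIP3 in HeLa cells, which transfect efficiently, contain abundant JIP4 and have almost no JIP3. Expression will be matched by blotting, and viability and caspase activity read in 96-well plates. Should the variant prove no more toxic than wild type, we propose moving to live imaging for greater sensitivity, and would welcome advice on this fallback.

Review: Before changing the readout, consider that the host lacks your protein but keeps a relative with overlapping duties. In such cells, a normal copy adds to a job already being done, and the total may become harmful. The reference then kills cells too, and a better detector will only record both deaths more precisely.

Here the relative is JIP4. While it is present, both wild-type and R578C JIP3 cause apoptosis in HeLa, so you could abandon a harmful variant as unremarkable. Excess combined activity is probably responsible, although the evidence is limited and the variant's weaker binding to JIP4 may contribute.

Because this paralog can hide a toxic gain of function, the thing to try is JIP4 depletion, and I would put it in the first experiment. Cross control and JIP4 siRNA with empty vector, wild type and variant. Start with 7.5 nM siRNA, add plasmid at 1 µg/mL 24 hours later, leave it overnight, and allow a day of recovery. Blot parallel wells for depletion and matched expression, and check that depleted vector cells stay healthy. Divide each reading by that of vector given the same siRNA, then test whether knockdown widens the gap between constructs. Look for wild type returning to baseline while R578C remains toxic.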